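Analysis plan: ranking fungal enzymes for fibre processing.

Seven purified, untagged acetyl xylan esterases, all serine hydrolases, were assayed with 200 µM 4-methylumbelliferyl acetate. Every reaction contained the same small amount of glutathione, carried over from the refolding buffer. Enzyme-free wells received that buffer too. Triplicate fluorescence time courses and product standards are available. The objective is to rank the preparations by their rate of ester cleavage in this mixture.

Separate scoring with and without glutathione is needed when this ester is used on fungal class A glutathione transferases. Their slow cleavage can be accelerated or hidden by glutathione, with suppression probably arising from overlapping binding sites. The present enzymes are serine hydrolases with no glutathione site, so the single condition is sufficient.

We will fit each initial linear slope and subtract the matching enzyme-free slope, which accounts for cleavage by glutathione itself. Rates will be converted using the product standards and divided by protein mass. Preparations will be ranked by mean specific activity, with replicate variation reported.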